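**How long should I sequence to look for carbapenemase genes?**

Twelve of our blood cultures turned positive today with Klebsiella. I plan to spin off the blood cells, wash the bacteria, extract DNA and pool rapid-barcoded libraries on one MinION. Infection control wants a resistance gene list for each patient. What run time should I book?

**Best answer:** Book about 15–20 hours, aiming for 25× coverage (Klebsiella bases divided by genome size). That requires healthy pores, so drop your preliminary spin and washes. Positive broth typically yields only about one-third human sequence. Even perfect removal therefore gains roughly 1.6-fold, while depleted extracts can be dirty enough to end the run early.

Extract 1–1.5 mL of untouched broth with the inhibitor-removing BiOstic Bacteremia kit. When A260/230 falls below 2.2, clean with 1.8× AMPure XP and remeasure. Pool only pure extracts, and remove human reads in software before calling genes.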